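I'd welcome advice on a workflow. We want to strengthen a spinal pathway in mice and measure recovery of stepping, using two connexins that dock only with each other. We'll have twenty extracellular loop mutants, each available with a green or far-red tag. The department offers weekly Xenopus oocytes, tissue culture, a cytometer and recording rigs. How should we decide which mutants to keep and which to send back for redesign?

You'll be choosing proteins outside the animal they are meant for, so the cell you choose them in matters. A convenient expression system can permit an interaction that the eventual host doesn't, or the reverse.

Oocytes would be the customary choice, but an engineered connexin can give clear self-coupling there while showing none detectably in mammalian cells or animals. That rests on a single variant and has no established explanation. Still, dropping every oocyte positive could have you rebuilding a mutant that would have served well in the cord.

Base the decision on mammalian cells, and keep oocytes for gating and rectification. Transfect separate HEK293FT populations with the two colours and plate them together. Docked junctions get internalized, so count dual-labelled single cells as a percentage of transfected cells. Test each mutant against itself, its partner, Cx36 and Cx43, about six times each. Incompatible pairs score roughly 1–3% and compatible ones 12–25%, but run your own controls and check membrane localization.

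Confirm the best by dual patch clamp in Cx43/Cx45 knockout cells. Keep pairs that conduct only with each other, even if oocytes disagree, and send back those whose unwanted coupling persists in mammalian cells.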